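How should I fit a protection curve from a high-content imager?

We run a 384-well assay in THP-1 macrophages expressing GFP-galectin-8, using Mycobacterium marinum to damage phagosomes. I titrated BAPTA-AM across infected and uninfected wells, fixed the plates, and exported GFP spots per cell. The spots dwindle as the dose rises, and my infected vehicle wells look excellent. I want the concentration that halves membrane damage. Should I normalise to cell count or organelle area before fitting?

Neither denominator will make this a damage curve. Galectin-8 recruitment can itself depend on fast, local Ca²⁺ signals, so you may be titrating away the reporter's response while the phagosomes keep breaking. Good vehicle wells cannot show that it works under chelation.

Immunostain the plates for endogenous galectin-3, whose recruitment survives BAPTA-AM, and an organelle marker. Check that infected vehicle wells give a clear, unsaturated response. Detect galectin-3 throughout each cell, because searching inside GFP spots would carry the bias over. At every dose, subtract mean galectin-3-positive compartments per cell in uninfected wells from that in infected wells. Compare these values within independent runs, and fit a protection curve only if they decline. Plot GFP separately as recruitment, and include equimolar EGTA-AM, a slower chelator, next time.

Galectin-3 favours extensive damage, so use preloaded dextran release to confirm any protection and to look for smaller lesions.

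The Ca²⁺ dependence is not established for overexpressed reporters. You can test yours by seeing whether the fraction of galectin-3-positive compartments carrying GFP falls with dose.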